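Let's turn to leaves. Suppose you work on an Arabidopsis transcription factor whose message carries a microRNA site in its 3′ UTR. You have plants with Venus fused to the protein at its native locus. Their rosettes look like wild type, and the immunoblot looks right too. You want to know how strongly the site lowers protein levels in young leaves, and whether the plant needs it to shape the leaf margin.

The usual approach is to delete the site in the Venus plants and read everything from them. Its flaw is that nobody has shown the fusion to be fully active. A blot counts molecules, and a normal rosette tells you only that there is enough activity to get by. If each molecule works a little less well, you can have a severalfold excess and still fall short of changing the leaf. You would wrongly dismiss the site.

So make that precise deletion twice, once in Venus plants and once in wild type. The Venus plants tell you about expression: subtract background, then divide mutant signal by parental signal in the same cells at the same stage. The untagged plants tell you about shape. Grow all four lines together, grade their serration, and check by RT-qPCR that the transcript responds alike in both backgrounds.

Will every tag mislead you? We don't know, because the evidence comes from a single worm protein. Trust yours for phenotyping once a moderate allele behaves the same with and without it.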